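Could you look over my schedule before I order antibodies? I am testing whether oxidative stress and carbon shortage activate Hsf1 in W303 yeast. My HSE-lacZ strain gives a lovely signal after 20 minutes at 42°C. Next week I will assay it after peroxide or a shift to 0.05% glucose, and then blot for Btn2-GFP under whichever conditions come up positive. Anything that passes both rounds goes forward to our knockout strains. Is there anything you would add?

Please drop the rule about passing both rounds. Starvation could fail your first round because HSE-lacZ can report it poorly, and peroxide could fail the second because Btn2-GFP may hardly move. A lovely heat signal rules out neither problem.

Instead, run lacZ, Btn2-GFP and ideally Hsp26-GFP side by side in wild type, at OD600 0.2-0.8. Give all three a peroxide series reaching the millimolar range, including 3 mM for 30 minutes. Also follow all three for several hours in 0.05% versus 2% glucose, where you should expect only slight induction. Transfer the controls too, since fresh medium changes responsiveness. Not every lab sees the same split, so this is your check on W303.

Divide each normalized signal by its mock, and keep for each stress whichever reporters rise reproducibly. Carry a condition forward even if only one does. For confirmation, mutate the HSEs in that promoter and look for loss of induction, since native genes also answer to factors such as Msn2. Then test your knockouts with the reporter that qualified for each condition.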